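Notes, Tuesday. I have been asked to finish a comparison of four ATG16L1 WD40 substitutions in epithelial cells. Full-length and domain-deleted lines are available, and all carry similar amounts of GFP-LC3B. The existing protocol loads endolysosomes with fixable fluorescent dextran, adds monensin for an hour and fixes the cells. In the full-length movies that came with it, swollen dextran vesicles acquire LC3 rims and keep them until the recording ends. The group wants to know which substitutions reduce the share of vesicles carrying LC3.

These images arise because monensin disturbs endolysosomal ion gradients, the V-ATPase recruits ATG16L1 through its WD40 domain, and LC3 is lipidated onto the vesicle membrane. Fixation then records whichever vesicles carry LC3 at that instant. The count reflects both how often vesicles gain LC3 and how long they keep it.

Could I be missing short visits? I would worry about that with internalised IL-10RB, which barely overlaps with LC3 after IL-10 alone, probably because the encounter is transient. There I would pretreat with bafilomycin A1, and the WD40 requirement would not put me off. But my rims stay until the movie ends, so a fixed sample will catch them easily. Ionophore-induced lipidation is also an established V-ATPase-dependent process, which means bafilomycin would remove the very signal I need. I will keep the protocol as it is.

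First, I will plate the four substitutions beside both controls and load them all with dextran in the same way. Each line gets monensin or vehicle for the usual hour, followed by identical fixation and imaging.

Next, with the filenames coded, I will outline vesicles in the dextran channel and score their rims for LC3. For each cell, I will divide rimmed vesicles by all dextran vesicles. I will list the total separately in case the lines differ in loading or swelling. The vehicle wells will give me the baseline, and shifting the LC3 channel within the cytoplasm will give me an estimate of accidental overlap.

Finally, I will average the cells within each of three independent runs and calculate (substitution − deletion)/(full-length − deletion). One means normal recruitment, and zero means no better than losing the domain. If the two controls do not separate clearly, I will check the cells and the monensin stock before ranking anything.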